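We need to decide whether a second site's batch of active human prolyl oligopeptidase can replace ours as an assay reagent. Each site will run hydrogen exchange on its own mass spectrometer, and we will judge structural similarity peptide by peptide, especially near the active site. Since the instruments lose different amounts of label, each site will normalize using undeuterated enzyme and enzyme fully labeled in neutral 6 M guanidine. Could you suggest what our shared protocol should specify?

Require two fully labeled tubes per site, one with an active-site inhibitor such as KYP-2047 and one with matching solvent. Your enzyme loses particular peptides containing proline and alanine in that denaturant, so a single tube would leave regions you cannot normalize between instruments.

Try adding inhibitor first. Incubate both tubes in the deuterated guanidine with reductant for 3 hours at 25 °C, matching the samples' deuterium fraction. Process them like the samples and compare each with the undeuterated run.

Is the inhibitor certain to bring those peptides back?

No. Self-cleavage is only a possible cause, and neither the necessary dose nor the recovery is established, so judge by what returns. The catalytic serine peptide also goes undetected after labeling with a covalent inhibitor, and may vanish from that tube.

Specify the solvent tube when it is complete. Otherwise, use the inhibited tube for restored peptides and the solvent tube for the catalytic peptide, if found. For peptides absent from both, investigate inhibition and preparation, and compare their uncorrected uptake only with both batches run on one instrument.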